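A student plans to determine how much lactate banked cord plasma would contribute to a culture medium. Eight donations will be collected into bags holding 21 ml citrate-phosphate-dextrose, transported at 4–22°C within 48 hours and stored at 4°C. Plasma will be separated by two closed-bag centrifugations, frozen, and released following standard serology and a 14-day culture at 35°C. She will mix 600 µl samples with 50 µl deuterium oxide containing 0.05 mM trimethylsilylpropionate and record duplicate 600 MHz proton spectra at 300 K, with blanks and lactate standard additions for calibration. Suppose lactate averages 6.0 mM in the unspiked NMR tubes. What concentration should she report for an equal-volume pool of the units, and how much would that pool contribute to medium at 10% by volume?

Each tube contains 600 µl of plasma in a total of 650 µl, so the concentration before adding deuterium oxide was 6.0 × 650/600 = 6.5 mM. An equal-volume pool has the mean concentration of its eight units.

Bacteria could produce or consume lactate, but a millimolar change would require substantial growth, which the 14-day release culture would be very unlikely to miss. Contamination is therefore no reason to adjust the result for these released units.

No correction is needed for the citrate-phosphate-dextrose or for lactate made by blood cells before separation, because both are part of the banked product that will enter the medium. Using that product at 10% by volume dilutes it tenfold.

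She should report **6.5 mM lactate in the pooled banked plasma**, contributing **0.65 mM to the final medium**, in addition to any lactate from the other ingredients.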